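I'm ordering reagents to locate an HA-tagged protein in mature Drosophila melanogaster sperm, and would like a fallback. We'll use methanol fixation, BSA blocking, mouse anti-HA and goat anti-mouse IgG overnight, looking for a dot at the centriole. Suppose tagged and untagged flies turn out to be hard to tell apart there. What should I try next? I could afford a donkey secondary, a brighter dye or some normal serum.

All three purchases leave you detecting with the same class of molecule. When unwanted binding is common to a whole class, exchanging one member for another tends to reproduce it, and a brighter label raises it along with the signal.

That is the likely difficulty with your sample. Roughly nine in ten goat and donkey IgG conjugates stain the centriolar region of mature fly sperm by themselves, across dyes and target species. Both genotypes would have a dot, and you might give up on a perfectly good tagged line. Since the mechanism is unknown, you can't count on serum, shorter incubations or Fab fragments either.

Spend the money on an anti-mouse VHH nanobody or chicken IgY secondary. The small selection tested so far doesn't label the region. Try yours alone on mature sperm, at the working incubation and imaging settings, because earlier stages can be falsely reassuring. If that is blank but untagged sperm still show a dot with the primary, suspect the mouse IgG. Then try directly labeled chicken anti-HA, with nonimmune IgY matched for dye load and concentration as its control.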